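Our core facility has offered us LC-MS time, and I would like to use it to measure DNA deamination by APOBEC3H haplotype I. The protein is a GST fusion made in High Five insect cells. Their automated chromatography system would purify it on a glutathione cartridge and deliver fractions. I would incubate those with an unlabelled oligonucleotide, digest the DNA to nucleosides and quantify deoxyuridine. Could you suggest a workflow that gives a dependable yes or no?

The standard workflow tests the peak fractions, but this fusion can come off glutathione resin with no detectable activity despite being active while bound. A better detector does not remove that risk of a false negative.

Use loose resin, leave the protein attached, and start reactions as soon as washing ends. Wash in cold PBS with 250 mM NaCl, first with and then without 1% Triton X-100. Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. For every 18 µL, add 2 µL of 1 µM substrate with one cytosine, preceded by thymine. Mix for two hours at 37°C, remove the beads, then desalt and digest the DNA.

Calculate deoxyuridine/(deoxyuridine + deoxycytidine) from calibrated amounts. Beads carrying the E56A catalytic mutant will reveal background deamination, and a uracil-containing oligonucleotide will check recovery.

Evidence for the elution loss is limited, so test some eluate from the same batch at matched protein amounts. Base your yes or no on the fresh beads.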